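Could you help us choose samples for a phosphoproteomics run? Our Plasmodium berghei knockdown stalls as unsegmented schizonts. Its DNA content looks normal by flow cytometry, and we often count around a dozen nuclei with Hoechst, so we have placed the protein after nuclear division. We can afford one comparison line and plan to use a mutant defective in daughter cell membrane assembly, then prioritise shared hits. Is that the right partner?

Choosing that partner now could steer your whole candidate list towards membrane assembly when the nuclei have not finished dividing. Your dozen spots may be chromosome sets sharing roughly half as many envelopes, because the last division normally accompanies segmentation.

Before booking the run, count nuclear bodies by Giemsa and tabulate your fluorescent spots separately as Hoechst foci. Do this for the knockdown, the proposed partner and a control. Smear every two hours past control maturity to exclude delay, and stain a matched late aliquot with Hoechst 33342 for ten minutes at 37°C. Score 100 schizonts per stain and line in each of three independent cultures, checking that segmented controls give similar counts both ways.

Within each stain, compare the fraction exceeding ten with the control. If both fractions are normal in both mutants, your pairing is reasonable. If your knockdown falls short mainly by Giemsa, keep nuclear division candidates and reconsider the partner.

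This pattern rests on sparse evidence, and Giemsa may undercount tightly packed nuclei, so image the envelopes before committing the budget.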